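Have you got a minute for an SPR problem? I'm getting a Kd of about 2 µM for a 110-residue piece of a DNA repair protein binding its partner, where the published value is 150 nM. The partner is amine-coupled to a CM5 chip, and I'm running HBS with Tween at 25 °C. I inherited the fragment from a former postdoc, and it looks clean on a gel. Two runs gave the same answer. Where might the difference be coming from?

My first suspect is the amine coupling, which can modify lysines near the binding site and exposes the partner to low pH. Completely dead ligand only lowers Rmax, but partly impaired ligand can weaken the Kd. Two matching runs won't exclude that, or a problem with the stock.

These are the causes I'd work through:

1. The surface may be compromising the partner. Capture it through a tag or a single biotin instead, aiming for an Rmax of about 30 to 50 RU. An observed Rmax far below the theoretical value is a hint, but a tighter Kd after capture is the real test.

2. The fragment may differ from the published one. Get an intact mass and compare the boundaries, tag and sequence with the paper, since a gel can miss a few lost residues. Check especially whether the authors used phosphorylated material, because many DNA repair interactions depend on it and E. coli generally won't supply it.

3. The active concentration may be lower than the label says, which inflates the Kd proportionally. Spin the stock and remeasure by A280, or A205 if it lacks tryptophan and tyrosine. Use size exclusion to check for aggregates, and check A260/A280, which should be near 0.6 for a typical protein free of nucleic acid. If the stock is doubtful, make a fresh batch.

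4. The published conditions may favor binding. Match their salt, pH, temperature and cofactors, since 50 versus 150 mM NaCl can account for tenfold in a charged interface. Omit EDTA if either protein binds zinc.

I'd read the paper's methods and submit the mass sample today, then run freshly sized fragment over captured and amine-coupled partner side by side. Use a threefold series from about 10 nM to 20 µM with reference and blank subtraction, and make sure the injections plateau before fitting at steady state.

If both surfaces still give 2 µM, measure it in solution by ITC or fluorescence polarization. Agreement there would mean your value is probably right for these constructs.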